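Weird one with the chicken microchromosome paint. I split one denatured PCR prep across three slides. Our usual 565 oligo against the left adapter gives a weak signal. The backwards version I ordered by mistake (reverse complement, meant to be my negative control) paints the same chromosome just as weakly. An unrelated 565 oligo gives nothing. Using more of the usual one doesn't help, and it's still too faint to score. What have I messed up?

Probably nothing except the choice of negative control. PCR makes both strands, and both can bind the denatured chromosome. One carries the adapter and the other its complement, so each secondary finds a partner. Each fills only one of four kinds of adapter site, which more of the same oligo can't fix.

Use your two together, and add the right adapter sequence and its reverse complement, ideally all with 565 at both ends. Premix at 10 µM, add 1 µl per slide, denature with the probe and hybridise overnight at 37 °C. Complementary secondaries can pair in solution, but enough should still reach the probe for a net gain.

Check that on your spreads by comparing one, two and four secondaries at the same exposure, with the unrelated oligo as your negative. Brightness should rise in that order. If it's still faint, amplify with 565-labelled primers too, or add more oligos to the library.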